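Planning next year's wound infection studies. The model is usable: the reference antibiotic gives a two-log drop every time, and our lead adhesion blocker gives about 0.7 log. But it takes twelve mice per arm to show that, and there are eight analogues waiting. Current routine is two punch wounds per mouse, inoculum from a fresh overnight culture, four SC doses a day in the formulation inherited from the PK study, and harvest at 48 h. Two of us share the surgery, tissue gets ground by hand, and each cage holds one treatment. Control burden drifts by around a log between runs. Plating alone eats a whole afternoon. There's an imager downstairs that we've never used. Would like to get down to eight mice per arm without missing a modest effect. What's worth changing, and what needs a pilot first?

I'd work on variability first, because eight per arm isn't enough yet. If twelve gives 80% power for 0.7 log, your SD is about 0.6 log, and eight needs about 0.45. Use existing data to separate variation between wounds, mice, cages, surgeons and runs. Drift between runs costs little power if you compare within runs.

Change these now:

1. Randomise within surgeon and run, include both in the analysis, and count blind.
2. Spread each treatment over several cages, mixing treatments where carryover is unlikely. Otherwise, cage is your experimental unit.
3. Plate both wounds and average their log counts per mouse, since they aren't independent.
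4. Standardise inoculum culture time, washing and OD, and plate it before and after surgery.
5. Rank the analogues by in vitro potency, stability and exposure, then test the best three or four against a shared, larger vehicle group. Keep the lead and a small antibiotic arm.

Pilot these, in this order:

1. Compare bead milling with hand grinding, and multichannel spot plating with your current method, checking recovery on spiked tissue and split homogenates. This should save much of the afternoon.
2. Check what's in the inherited vehicle. Frequent DMSO/PEG400 doses can lower bacterial counts and inflammation even when injected away from the infection, leaving less for your blocker to improve against a vehicle control. This may not hold for your strain or wounds, so compare vehicle with saline in infected mice on your full schedule. If burden falls, try 10 to 20% hydroxypropyl-beta-cyclodextrin, repeat that check and confirm drug exposure.
3. Compare titred frozen aliquots or mid-log cultures with overnights. Growth phase affects adhesin expression, so confirm that the lead still works.
4. Compare 24 and 48 hour harvests, with the first dose at or before inoculation. An adhesion blocker may show a larger effect early.
5. Try topical or twice-daily dosing if the PK supports it.
6. Test the imager against CFU, provided it reads bioluminescence and you can get a luminescent strain. It adds time courses but may not resolve 0.7 log, so keep terminal CFU as your primary endpoint.

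Finally, run vehicle against lead twice with the revised protocol and recalculate power. If the SD stays near 0.6 and the effect near 0.7 log, screen at eight, accepting about 60% power, only if you'll retest borderline analogues. Otherwise, keep twelve and test fewer compounds.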